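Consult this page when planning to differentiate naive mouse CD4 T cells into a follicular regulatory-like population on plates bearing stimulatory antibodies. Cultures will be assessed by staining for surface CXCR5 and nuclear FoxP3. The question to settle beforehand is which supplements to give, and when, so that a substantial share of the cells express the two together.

1. Supply 5 ng/mL TGF-β, anti-IFN-γ and anti-IL-4 as activation begins. Early TGF-β switches on both markers, whereas starting a day later misses most CXCR5 induction.
2. Withhold IL-2, although Treg protocols call for it. Supplementing it inhibits CXCR5 expression.
3. Omit IL-6 and IL-21, although Tfh protocols include them. Together they leave very few FoxP3+ cells.
4. Allow 3.5 days for double-positives to develop, and expect them to make up around 40% of the culture. Stain at that point, and set your gates using cells grown without TGF-β.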